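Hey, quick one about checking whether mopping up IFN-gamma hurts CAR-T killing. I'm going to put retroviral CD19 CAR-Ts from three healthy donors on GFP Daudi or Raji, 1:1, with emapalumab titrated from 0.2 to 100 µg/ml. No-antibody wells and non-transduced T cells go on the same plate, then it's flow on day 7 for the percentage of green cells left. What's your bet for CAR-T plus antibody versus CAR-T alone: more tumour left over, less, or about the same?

Let's follow what the antibody does in the well. It neutralises IFN-gamma, which can help killing by raising target adhesion molecules. But Daudi and Raji already offer abundant CD19 and good adhesion and costimulatory ligands, and perforin and granzymes remain available.

We're also adding an IgG1 Fc and some formulation buffer. Could either kill cells and disguise an impairment? Emapalumab targets a soluble cytokine, so it shouldn't densely coat either population, and expanded T-cell products usually contain few NK cells. From a 5 mg/ml stock, our top dose adds only 2% by volume. Neither should matter much.

Could 1:1 hide weaker killing? With seven days to expand and kill serially, somewhat slower CAR-Ts could reach the same floor. However, the tumour divides roughly daily, so a major loss of function should leave green cells behind, and we have little reason to expect a substantial hidden defect against these targets. Lower ratios and an earlier reading would matter if we wanted to claim identical killing rates.

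Our bet is about the same amount of tumour across the titration: very few green cells with CAR-Ts, with or without emapalumab, and plenty with non-transduced T cells. That would support preserved seven-day tumour control at 1:1.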